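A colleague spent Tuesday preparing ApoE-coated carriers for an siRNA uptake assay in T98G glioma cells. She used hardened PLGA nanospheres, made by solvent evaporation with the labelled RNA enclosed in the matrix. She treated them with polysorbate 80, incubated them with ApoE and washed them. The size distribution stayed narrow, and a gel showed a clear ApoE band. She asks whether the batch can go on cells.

Her preparation is sound, and she should proceed. Polysorbate precoating is a concern when the carrier is an electrostatic polyplex, such as siRNA mixed with PEI, where uptake can vanish despite good sizing and protein binding. Her RNA sits inside hardened PLGA, so the particle does not depend on charge pairing to hold together. For solid spheres like these, the precoat is an established way to anchor ApoE. She can run the usual uptake assay, with untreated and surfactant-only spheres alongside to show what the protein contributes.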